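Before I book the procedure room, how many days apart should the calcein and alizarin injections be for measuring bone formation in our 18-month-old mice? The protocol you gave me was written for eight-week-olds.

I'd give them 10 days apart, then collect the bones two days after the second injection. Old mice lay down mineral slowly, so the short interval used at eight weeks often gives two lines too close to resolve. For your booking, this schedule avoids weekends:

- On day 0, a Friday, inject calcein at 20 mg/kg intraperitoneally.
- On day 10, a Monday, inject alizarin complexone at 30 mg/kg intraperitoneally.
- On day 12, a Wednesday, collect the bones.

Seven days is better if you mainly care about trabecular bone or are giving an anabolic treatment, since fewer sites stop forming or get resorbed between labels. For slow cortical surfaces in untreated mice, you could stretch to 14. Keep the interval the same across the old groups and, if you can spare two mice, section those first to check the separation.

Make both dyes fresh in 2% sodium bicarbonate in saline, adjust to about pH 7.4, filter sterilise and protect from light. Weigh each mouse on the day, as weights vary widely at this age, and check that your animal protocol covers the new timing. After fixation, store the bones in 70% ethanol in the dark for plastic embedding. Don't decalcify them, because that removes the labels.

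Expect much less double label than in young mice, even with good timing. It's worth taking the lumbar vertebrae too, as there may be very little trabecular bone left in the distal femur, especially in C57BL/6 females. If a sample has only single labels, examine more sections. If there is still no double label, report its mineralising surface and record the apposition rate as missing rather than zero. Finally, change the interval in your analysis software, or the old setting will inflate your rates.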